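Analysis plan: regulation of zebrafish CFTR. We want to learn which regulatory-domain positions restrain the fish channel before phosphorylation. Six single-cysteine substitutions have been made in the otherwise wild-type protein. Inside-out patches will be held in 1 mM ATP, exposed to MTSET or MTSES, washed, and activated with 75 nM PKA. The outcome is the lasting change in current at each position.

The unmutated channel will be recorded first, because a protein with native cysteines can respond without any engineered site. Human C832A-CFTR illustrates the risk. Cytoplasmic MTSET raises its current two- to threefold with or without PKA, and 50 µM MTSES inhibits it strongly and irreversibly. A tripling that outlasts washing therefore proves nothing about an added cysteine in that background, where responsive sites rise roughly ten- to twentyfold before PKA. Findings differ among laboratories and may not transfer to fish, so we will test both reagents on our own parent and drop MTSES if it inhibits.

Every construct will receive at least three minutes in ATP, MTSET to a plateau starting at 50 µM, washout in ATP, and then PKA. From leak-subtracted currents we will calculate:

- F = I(after MTSET)/I(ATP alone)
- A = I(after MTSET)/I(after subsequent PKA)

A position will count as responsive only if its F significantly exceeds the zebrafish parent's F. We will also report A, which avoids the noisy baseline and roughly cancels general potentiation.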